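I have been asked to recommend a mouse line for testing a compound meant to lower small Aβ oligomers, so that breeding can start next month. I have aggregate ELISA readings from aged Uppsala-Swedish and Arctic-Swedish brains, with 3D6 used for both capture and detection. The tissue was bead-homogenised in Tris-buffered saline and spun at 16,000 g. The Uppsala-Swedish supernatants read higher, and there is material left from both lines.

A hasty recommendation would equate the higher reading with more small oligomers, and we could breed the wrong line. This spin leaves large aggregates suspended, probably including fragments of the diffuse Uppsala-Swedish plaques, whereas dense cores mostly pellet. The order can reverse at 100,000 g. That explanation is unproven, so I will split each supernatant, spin half at 100,000 g and assay both halves in dilution series. The sedimentable share is 1 − (concentration after/concentration before). I will base my recommendation on what survives the harder spin, which I expect to favour Arctic-Swedish.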